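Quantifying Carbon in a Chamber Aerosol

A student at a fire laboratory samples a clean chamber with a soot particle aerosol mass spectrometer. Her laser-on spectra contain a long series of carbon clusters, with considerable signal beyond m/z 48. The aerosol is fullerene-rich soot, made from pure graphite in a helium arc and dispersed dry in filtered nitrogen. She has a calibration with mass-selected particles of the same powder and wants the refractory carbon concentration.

The choice of ions depends on whether the clusters represent refractory carbon that was present before sampling. In fresh smoke from smoldering vegetation, many apparently do not. The laser probably chars the abundant organic matter, and C₅⁺ and heavier ions can reach roughly 90% of the cluster signal. Black carbon in that smoke is calculated from C₁⁺–C₄⁺ alone.

This powder, however, comes from graphite vaporized in an inert gas and carries essentially no organic coating to char. Its large clusters belong to the material being measured, so the ordinary full sum is appropriate.

The student should fit the whole cluster series at high resolution, including the fullerene ions, and add the signals in nitrate-equivalent mass. She then calculates:

Refractory carbon = ΣCₙ/(RIE × CE).

Here RIE is the relative ionization efficiency, obtained from her calibration over the same range of ions, and CE is the collection efficiency, which accounts for overlap between the particle and laser beams. She reports the concentration together with the ion range and both efficiencies.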